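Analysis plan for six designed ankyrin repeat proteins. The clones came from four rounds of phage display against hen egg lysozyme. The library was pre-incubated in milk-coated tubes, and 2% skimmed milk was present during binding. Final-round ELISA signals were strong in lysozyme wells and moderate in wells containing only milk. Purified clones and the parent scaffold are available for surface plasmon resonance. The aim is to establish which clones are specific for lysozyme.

Pools depleted on milk can still contain binders to milk proteins. Milk's α-lactalbumin shares lysozyme's fold, and a clone may bind both equally while passing a serum albumin control. How often this happens is unknown, so every clone will be measured.

We will list the blocker's proteins, check for other relatives by fold and sequence, and compare target and milk-only ELISA signals for each round. Given the background already seen, purified bovine α-lactalbumin will be the first control, with its calcium state recorded.

Each clone will be titrated against lysozyme and α-lactalbumin in twofold steps from about 0.08 to 10 µM, extending lower if responses saturate. Bovine serum albumin and cytochrome c will be tested at 10 µM binder. The parent scaffold will face the same panel.

The primary outcome is Kd(α-lactalbumin)/Kd(lysozyme), obtained with one orientation and fitting model. A ratio near one means no discrimination, and any Kd above 10 µM will be marked approximate. Homologue binding with the other controls negative will suggest a shared epitope, whereas binding to unrelated proteins will suggest stickiness.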